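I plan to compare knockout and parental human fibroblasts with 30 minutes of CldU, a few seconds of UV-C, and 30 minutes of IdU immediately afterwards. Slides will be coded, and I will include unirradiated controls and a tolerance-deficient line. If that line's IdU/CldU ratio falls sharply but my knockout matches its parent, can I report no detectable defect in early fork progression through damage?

Best answer: Biased fiber selection is the usual worry, but your coded slides address that. Labeling straight after treatment is the more interesting feature, because damage that arrives late can leave a mutant looking normal. With illudin S, the effect develops for hours after washout, probably because the drug needs activating. There you give CldU first and wait three drug-free hours before IdU, even though this separates the tracks.

That trap depends on a lag before lesions form. UV-C creates them directly during irradiation, so they are already present when your IdU goes in. Keep the pulses consecutive, calculate per-fiber ratios from joined tracks, and, given that outcome, report no detectable early defect at your dose.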